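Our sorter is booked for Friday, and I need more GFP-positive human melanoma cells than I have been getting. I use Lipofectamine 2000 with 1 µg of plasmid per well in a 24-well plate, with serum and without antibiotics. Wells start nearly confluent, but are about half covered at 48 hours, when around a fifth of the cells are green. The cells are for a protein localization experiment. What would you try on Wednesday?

Your shrinking monolayer suggests that lipofection is inducing apoptosis, which your medium does not directly block. Give the cells 100 µM Q-VD-OPh, a pan-caspase inhibitor, 20 minutes before adding complexes, and keep it present until Friday's 48-hour harvest, even if you refeed. That takes 1 µL of 50 mM DMSO stock per 500 µL. Both survival and the green percentage can rise substantially. Few lines have been tested, so include triplicate transfections with DMSO alone and compare viable green cells per well, collecting detached cells along with attached ones.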